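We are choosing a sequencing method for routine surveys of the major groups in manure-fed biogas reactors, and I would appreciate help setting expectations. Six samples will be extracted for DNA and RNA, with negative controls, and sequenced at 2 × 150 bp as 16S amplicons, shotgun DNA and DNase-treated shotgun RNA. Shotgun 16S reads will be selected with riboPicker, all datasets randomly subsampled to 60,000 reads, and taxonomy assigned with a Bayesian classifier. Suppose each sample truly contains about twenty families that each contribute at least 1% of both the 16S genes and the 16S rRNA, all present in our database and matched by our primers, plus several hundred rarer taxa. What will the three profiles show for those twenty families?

Is 60,000 reads enough? A family at 1% should contribute about 600 reads, with roughly 4% relative sampling error, so the chance of missing it is negligible. Depth only limits detection of the rare taxa. This applies to 60,000 selected 16S reads, which for shotgun DNA means sequencing roughly tens of millions of reads first.

Your primers and database cover these families, and 150 bp reads generally support family assignment. Proportions will differ somewhat, because amplicons carry PCR bias, both DNA methods reflect gene copy number, and RNA reflects ribosome content.

All three profiles should therefore recover essentially all twenty families, with some differences in relative abundance and rank order.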